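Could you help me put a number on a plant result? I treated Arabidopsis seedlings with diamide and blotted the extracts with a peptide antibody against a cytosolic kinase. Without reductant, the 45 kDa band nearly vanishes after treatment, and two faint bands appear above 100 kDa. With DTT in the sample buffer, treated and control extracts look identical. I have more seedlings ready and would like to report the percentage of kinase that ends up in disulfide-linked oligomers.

Your upper bands gained far less signal than the monomer lost. Much of the kinase could still be at 45 kDa, modified so that your antibody misses it. Adding DTT to the extract cannot tell you, because it would both expose that monomer and split oligomers. Separate first and reduce afterwards, using a diagonal gel.

Block fresh seedlings before grinding, trying 100 mM N-ethylmaleimide (NEM) for five minutes. Run both extracts slowly, spiked with ladder, in duplicate non-reducing lanes. Blot one set. Cut out the other lanes and soak them in 500 mM DTT at 65 °C for 15 minutes, adjusting the concentration until recovery levels off. Lay each across a second gel, overlay reducing buffer, run and blot.

At 45 kDa height, measure the unsaturated spot on the diagonal (D) and all spots descended from larger species (C). Report C/(C + D) as approximate, since big oligomers may enter gels poorly. Confirm that a known disulfide dimer falls below the diagonal and that NEM does not weaken detection in reduced extracts. Evidence for masking comes from one protein, so let your gel decide.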